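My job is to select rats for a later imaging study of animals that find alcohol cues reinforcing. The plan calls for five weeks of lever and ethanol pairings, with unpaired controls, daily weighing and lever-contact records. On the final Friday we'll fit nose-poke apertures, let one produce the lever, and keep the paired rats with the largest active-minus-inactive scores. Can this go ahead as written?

We'd be sorting individuals permanently by their first attempt at an unfamiliar task. A ranking made that early may capture who investigates most or learns fastest, and miss those whose preference takes longer to show. Friday's cut could discard the very rats we want while keeping some that happen to favour one side.

For ethanol cues, the opening test can miss reinforcement that appears on days two and three, or as late as four. It may occur only in sign-trackers, the ones that engage the lever in training. I can't assume novelty is responsible, as that hasn't been demonstrated, and a short habituation wouldn't secure Friday's result. The picture is inconsistent between labs, with one session commonly enough for food cues, so I need to see what happens in our chambers.

I'll postpone selection until we have four daily tests without ethanol. Beforehand, I'll classify sign-trackers and fix a selection rule that uses all four sessions, since the last alone could miss a preference that fades. Before choosing anyone, I'll check that paired rats' preference exceeds the controls' in an analysis including session, and compare sign-trackers with the other paired rats.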